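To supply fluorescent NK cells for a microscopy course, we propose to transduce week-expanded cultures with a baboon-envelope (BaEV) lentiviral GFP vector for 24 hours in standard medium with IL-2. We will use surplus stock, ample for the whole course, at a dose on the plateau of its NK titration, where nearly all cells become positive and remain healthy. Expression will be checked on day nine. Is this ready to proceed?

I paused over the use of plain growth medium for a delivery step, since an unoptimised liquid can squander particles that might otherwise enter cells. With this envelope, NK transduction from a limited dose improves about five- to eightfold when methylcellulose raises the viscosity to 3 centipoise, perhaps because receptor contacts last longer.

For that to be useful, however, there must be either untransduced cells left to reach or vector worth saving. The proposed dose already labels nearly every cell, and the stock is surplus. Greater efficiency could scarcely increase the number available to the students.

I recommend running the protocol as written. Use standard medium, wash with warm medium at 24 hours, and make the planned day-nine check before handing out the cultures.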